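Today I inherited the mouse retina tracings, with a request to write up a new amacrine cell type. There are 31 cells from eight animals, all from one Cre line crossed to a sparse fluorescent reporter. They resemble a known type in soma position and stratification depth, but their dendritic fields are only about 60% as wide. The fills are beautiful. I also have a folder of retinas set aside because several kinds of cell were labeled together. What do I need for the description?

My first thought was that 31 cells is plenty. But every animal carries the same driver, and if it stunts the cells it labels, I have seen one error 31 times. Brightness suggests that I have missed few branches, but it says nothing about branches that never grew. Looking at the line's whole expression pattern would leave me with the same problem.

I will start with measurements. I will counterstain the inner plexiform layer, locate each arbor's edges, and express its width as a fraction of the retina's width, comparing cells at similar eccentricity. Erratic endpoints unrelated to anatomy would worry me, though regular ones would not clear the line.

Next I will open that discarded folder, because the known types in it are my controls. I will compare them with the same types labeled by other lines. If several are small only in ours, the line is implicated.

The deciding step is to find this cell without our driver. I need an unrelated line with the same reporter and protocol, or an electron microscopy reconstruction from another genotype. I must match it by soma, stratification and other features, leaving field size out. If I search only for small cells, I will have assumed the answer. That means the known wider type is a possible match.

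If the independent source reproduces the small field, I will accept it, since many amacrine cells are naturally narrow. If it shows the same cell at full width, I will use that width. If I find no match, I will call the measurement specific to this line and possibly an underestimate, and any coverage model gets run with both widths.

The draft will say "31 cells, one line" and "putative." Smallness alone will not define a type, whereas elaborate branches to a different target would be better evidence.

I should not declare these cells defective either. The evidence for driver-associated shortening is slight and comes from flies, and toxicity is only a suspected cause. My controls will have to tell me whether it applies here.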